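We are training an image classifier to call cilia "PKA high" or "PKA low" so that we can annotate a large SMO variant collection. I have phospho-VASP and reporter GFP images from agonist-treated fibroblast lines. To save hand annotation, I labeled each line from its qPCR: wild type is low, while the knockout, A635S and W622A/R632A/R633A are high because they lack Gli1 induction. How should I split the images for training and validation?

The labels describe Gli1, while the pixels describe ciliary phosphorylation, and W622A/R632A/R633A is where those can part ways. That mutant can keep phospho-VASP low with transcription switched off. Calling its cilia high would push the classifier to separate them from wild type by irrelevant features, whatever split you chose.

Relabel from the images first. For each GFP-defined cilium in a sum projection, compute (ciliary phospho-VASP − ring phospho-VASP) / (ciliary GFP − ring GFP), using mean intensities and a ring extending about ten pixels outward. Plot replicate means by line, and check that the SMO constructs reach similar ciliary levels. Results elsewhere are mixed, so use this plot to learn whether your triple mutant really is low.

Train on wild type and knockout, holding out entire biological replicates. Reserve both mutants as challenge sets. A635S, built to be a PKA substrate, should show weaker suppression, though perhaps not a knockout-level signal. In the final annotation, give every variant one column for the reporter and another for measured Gli1.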